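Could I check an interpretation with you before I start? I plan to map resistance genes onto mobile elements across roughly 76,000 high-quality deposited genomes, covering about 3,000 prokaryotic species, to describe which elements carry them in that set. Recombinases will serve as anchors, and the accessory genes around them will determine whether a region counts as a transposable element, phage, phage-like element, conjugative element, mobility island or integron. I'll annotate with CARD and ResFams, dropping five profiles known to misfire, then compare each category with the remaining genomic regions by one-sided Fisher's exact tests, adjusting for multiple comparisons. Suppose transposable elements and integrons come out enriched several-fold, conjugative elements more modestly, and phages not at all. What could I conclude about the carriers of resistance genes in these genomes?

Let's start with what each test asks: is a gene inside this kind of element more likely to be a resistance gene than one elsewhere in these genomes? With so many genes, small differences will be significant, so we'll lean on the fold enrichments.

We might worry first about who got sequenced. Deposited genomes favour pathogens and other host-associated bacteria, which often meet antibiotics, and that could raise both resistance gene counts and their association with mobile elements. It would matter a great deal if we were estimating enrichment across prokaryotes in nature. But we're describing this collection, and a resistance gene on a transposon in a heavily sequenced pathogen really is on that transposon. Sampling limits how far the description travels without making it wrong.

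Next we should consider boundaries. Regions built from accessory genes around a recombinase can sweep in bystanders, and accessory DNA may be richer in acquired resistance than the core anyway. To explain our result, though, that effect would have to be several-fold and selective for transposable elements and integrons. Phages are delimited by the same approach and show no enrichment, which argues against a general artefact. Nesting can shift some credit between categories, since integrons sit in transposons that sit in conjugative elements, but that is unlikely to erase so large a contrast.

So we can conclude that, in these genomes, resistance genes are disproportionately carried by transposable elements and integrons, more modestly by conjugative elements, and not preferentially by phages. That fits the known biology of cassette capture and transposition. Phages may still carry some, and conjugative elements may still move the nested ones between cells. To say which category carries the most, we'll put the raw counts beside the enrichments, because integrons can be highly enriched yet rare.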